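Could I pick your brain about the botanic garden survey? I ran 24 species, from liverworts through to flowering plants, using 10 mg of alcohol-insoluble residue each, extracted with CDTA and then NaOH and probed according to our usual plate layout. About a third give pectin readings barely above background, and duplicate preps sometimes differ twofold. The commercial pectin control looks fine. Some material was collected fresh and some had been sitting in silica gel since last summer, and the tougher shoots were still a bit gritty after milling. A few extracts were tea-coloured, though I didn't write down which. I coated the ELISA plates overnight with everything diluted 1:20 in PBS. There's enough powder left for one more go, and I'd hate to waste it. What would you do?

I would leave the powder alone until you have tested the leftover extracts, then remill before extracting again. Uneven milling is my first suspect, since grit explains both low yields and poor duplicates. Interference with coating by phenolics or CDTA comes next. Your layout may also miss pectin in the NaOH fraction, and some species will really be low. Your control shows that detection works, but says nothing about extraction. Silica drying is usually fine.

1. Record extract colour now, and check whether the weak or erratic samples match grittiness, colour, storage or lineage.
2. Run a few weak and strong extracts at 1:20, 1:100, 1:500 and 1:2,500, with no-primary controls. Also spike them with a mid-range amount of pectin standard, comparing against the same spike in matching buffer. Poor recovery, or a signal that rises on dilution, indicates interference or competition for the plastic. Good recovery points to poor extraction or low abundance.
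3. Check the pH of the diluted NaOH extracts, because PBS cannot neutralise strong alkali at 1:20. If interference persists after neutralising, dilute further or dialyse. Try PVPP on brown extracts, checking that it spares your standard.
4. If your layout probes for pectin only in CDTA, test the neutralised NaOH extracts too. Spikemosses (Selaginella) release pectin mainly in NaOH, and other weak species are worth checking. Include JIM5 if you use it, as it can still bind after alkali strips esters, and pair it with LM19 for unesterified homogalacturonan.
5. Dry all the powders and ball-mill until floury, using two-minute bursts at about 30 Hz. Rewash with 70% ethanol and acetone until the washes are colourless, then dry before weighing.
6. Rehearse on a plentiful tough sample, then scale down to 2 to 3 mg per prep, so that one more go becomes three. Use 100 µl of extractant per mg, shake with a bead, keep times identical and save the pellets.
7. Spread replicates across plates, with two or three dilutions each and a pooled reference on every plate.

If no extracts remain, do the first checks on your rehearsal material.

For species that stay low, try dot blots and measure uronic acids in the extracts and pellets. Plenty in the pellet suggests poor extraction, while plenty in the extract suggests poor coating or different epitopes. Little in either supports a truly pectin-poor wall.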